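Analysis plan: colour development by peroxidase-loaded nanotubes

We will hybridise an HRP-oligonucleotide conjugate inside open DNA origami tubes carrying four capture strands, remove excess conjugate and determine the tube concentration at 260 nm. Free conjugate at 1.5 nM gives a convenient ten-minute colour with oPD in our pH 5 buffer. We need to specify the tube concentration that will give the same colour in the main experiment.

The working concentration will be fixed only after an activity pilot. Simply using 1.5 nM tubes is unsafe because DNA absorbance counts empty tubes, and confinement may change the enzyme's rate.

Even with four capture strands, tubes of unknown occupancy can be about fivefold less active than free conjugate with oPD at pH 5, and weaker still with TMB. Conversely, HRP in well-loaded closed cages can approach tenfold higher turnover with ABTS at pH 7.5. Findings vary between laboratories for untested reasons, so we will assume neither outcome.

1. We will assay tubes at 0.1, 0.3, 1, 5, 10, 20 and 40 times the reference concentration, using independent loadings.
2. The free reference will contain origami unable to capture enzyme, with pH, salts and solvent matched.
3. From blank-corrected initial slopes, we will calculate r = (tube slope/tube concentration)/(free slope/free concentration).
4. We will use 1.5/r nM tubes, with no further occupancy correction, and confirm the colour at ten minutes.

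Tubes lacking capture strands will also undergo loading and purification, since leftover free enzyme could dominate the signal.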